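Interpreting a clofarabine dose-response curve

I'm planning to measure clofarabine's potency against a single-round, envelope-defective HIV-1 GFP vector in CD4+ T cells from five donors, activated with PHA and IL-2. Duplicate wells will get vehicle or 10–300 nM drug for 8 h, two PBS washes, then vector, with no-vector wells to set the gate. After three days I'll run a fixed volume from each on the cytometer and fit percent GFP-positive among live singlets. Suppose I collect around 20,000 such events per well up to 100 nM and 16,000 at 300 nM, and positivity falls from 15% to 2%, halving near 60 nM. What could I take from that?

Clofarabine can kill or arrest cells that PHA and IL-2 have set dividing, and live gating alone could conceal that. Your fixed-volume counts address it, though. Near 60 nM, GFP-positive events fall from about 3,000 to 1,500 with no loss of live cells. Substantial killing or sustained arrest should have reduced the yield over three days. The 20% loss at 300 nM suggests mild toxicity, but comes well above the midpoint.

The PBS washes remove extracellular drug while leaving its phosphorylated forms inside, so activity persists and then wanes. Any washing losses are shared with vehicle wells. Neither the drug nor a matched trace of solvent should appreciably alter GFP fluorescence, and no-vector wells account for ordinary autofluorescence. GFP carried in with the vector is unlikely to contribute much by day three.

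You can take this as real inhibition of single-round transduction, with an EC50 near 60 nM and about 87% inhibition at 300 nM. The concentration that halves cell yield is above 300 nM, giving more than a fivefold window. Report that potency for an eight-hour pretreatment followed by washout. The curve alone won't distinguish dNTP depletion from direct inhibition of reverse transcription.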